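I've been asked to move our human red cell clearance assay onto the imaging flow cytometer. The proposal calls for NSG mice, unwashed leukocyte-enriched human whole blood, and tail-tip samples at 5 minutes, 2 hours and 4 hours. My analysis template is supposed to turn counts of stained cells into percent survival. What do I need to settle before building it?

I need to settle the injected material first. This blood can yield higher red cell frequencies at 2–4 hours than at 5 minutes, and photographing the cells doesn't make that first sample a safe reference. My template could end up printing survival above 100%.

Images would let me look for aggregates outside the single-cell gate. Still, aggregates are only one candidate, along with weak tail perfusion and cells coming back from tissues. I can't assume that better gating would solve it, and an earlier reference bleed is unproven too.

Leukoreduced packed cells offer a usable route because their curve falls without a rebound. I'd give up platelet and leukocyte measurements, which nobody has requested. I also mustn't label any column "recovery," since some of these cells leave the blood within the first 5 minutes.

I'll request packed cells, keep doses equal, and sample at 2, 5, 30, 120 and 240 minutes. The template will export each raw frequency together with its percentage of the 2-minute value, headed "relative survival."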